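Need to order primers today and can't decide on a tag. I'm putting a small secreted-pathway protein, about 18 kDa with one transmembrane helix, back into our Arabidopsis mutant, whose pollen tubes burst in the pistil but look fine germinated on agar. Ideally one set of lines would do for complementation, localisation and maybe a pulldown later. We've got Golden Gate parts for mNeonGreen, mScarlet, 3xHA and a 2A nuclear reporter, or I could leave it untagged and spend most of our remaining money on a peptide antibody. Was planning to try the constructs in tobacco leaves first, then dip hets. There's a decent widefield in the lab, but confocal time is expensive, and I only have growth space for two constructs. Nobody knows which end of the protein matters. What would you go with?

I'd make two mNeonGreen fusions, one at each end, using the native promoter (about 1.5 to 2 kb) and genomic coding sequence. Rescue will tell you which end tolerates a tag, mNeonGreen suits widefield imaging of pollen tubes, and commercial nanobody beads cover the pulldown. Avoid 35S, which is barely active in pollen.

Before ordering, run SignalP and DeepTMHMM:

- If there's a signal peptide, put the N-terminal tag a few residues after the cleavage site.
- If an end faces the apoplast, consider mScarlet there, since it tolerates acid somewhat better.
- If the helix is at the extreme C terminus, or there's a terminal ER retrieval motif, replace the C-terminal fusion with N-terminal 3xHA.

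Use a flexible linker of about ten residues, drop the stop codon for the C-terminal fusion, and check the frame and any internal BsaI or BpiI sites.

I'd skip tobacco, since a pollen promoter may be silent there and leaves can't show rescue. Dip the hets now, ideally with a red seed marker, and keep about ten T1s per construct that carry the mutation. Order genotyping primers today that distinguish the endogenous locus from the transgene.

Since the mutant looks fine on agar, score rescue through the pistil. Put pollen from heterozygous T1s onto wild type and genotype about 100 seedlings from each of your best lines. If male transmission is normally nil, full rescue by one unlinked insertion brings the mutant allele to about a third. For an earlier hint, about two thirds of those seeds should be red, rather than half. Localise in rescuing lines on agar, saving the confocal for tubes inside pistils.

If neither fusion rescues, try 3xHA alongside an untagged control, since the fluorophore is bigger than your protein. The 2A reporter won't show where the protein goes, and a peptide antibody is too much of a gamble for your remaining money.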